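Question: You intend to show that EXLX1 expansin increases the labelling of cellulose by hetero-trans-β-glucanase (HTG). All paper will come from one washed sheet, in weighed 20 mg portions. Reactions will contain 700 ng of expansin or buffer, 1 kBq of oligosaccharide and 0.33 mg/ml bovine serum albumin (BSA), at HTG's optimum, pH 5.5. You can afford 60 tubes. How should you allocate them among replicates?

Model answer: Variation in the paper is the obvious worry, but weighed portions of a single sheet keep it small. The number of replicates depends on the size of the effect, and here that effect is a modifier's influence under conditions selected without the modifier in mind. Maximising an enzyme's rate can give excellent counts and almost no difference to measure.

Expansin and HTG behave this way. Stimulation is insignificant at pH 5.5, so all 60 tubes could go towards a convincing but misleading negative. It is greatest at pH 4.5 and moderate at 6–6.8, a pattern that has no known explanation.

Spend 36 tubes on finding the contrast. At each of pH 4.5, 5.5, 6 and 6.8, run three with expansin, three with buffer and three inactive-HTG blanks. Calculate the blank-corrected ratio of expansin to buffer, and choose the largest reproducible one with counts well above background. Use its size and scatter to plan a confirmation with the remaining 24 tubes. Retain BSA in all of them, because genuine stimulation survives it, while nonspecific protein effects should be masked.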